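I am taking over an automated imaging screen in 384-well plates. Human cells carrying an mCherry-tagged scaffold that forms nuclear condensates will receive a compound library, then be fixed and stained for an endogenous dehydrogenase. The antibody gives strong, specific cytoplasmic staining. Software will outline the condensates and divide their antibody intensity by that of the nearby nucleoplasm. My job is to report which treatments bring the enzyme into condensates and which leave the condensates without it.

The second half of that request depends on interpreting no signal. A ratio near one could mean no recruitment, or it could mean that the antibody misses the enzyme there. More wells will not separate those readings.

I know of one p32 antibody that stains an overexpressed GFP fusion in the nucleoplasm and cytoplasmic clumps of chicken cells, yet misses its nuclear puncta. The evidence is qualitative and the cause unknown. It does not predict how my antibody behaves, but it stops me treating cytoplasmic staining as sufficient. Staining for the scaffold or mCherry would just test a different antibody.

Before running the library, I will set up these control wells.

1. I will make a GFP fusion of the dehydrogenase that keeps the antibody's epitopes and reaches the nucleus, removing a targeting signal if necessary.
2. I will express it in the scaffold line, since those are the condensates I need to judge.
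3. I will use the screen's exact fixation, permeabilisation and antibody staining, with a far-red secondary.
4. I will confirm that the antibody detects the diffuse or cytoplasmic fusion.
5. I will have the software select condensates enriched in GFP, without consulting the antibody channel. Then I will calculate the far-red ratio in those same outlines and inspect the images.

Green condensates will not show that the native enzyme is recruited or binds the scaffold. They only give me somewhere to test detection.

If the antibody misses them, I can try another antibody, fixative or permeabilisation and repeat the check, or tag the endogenous gene. None is known to solve this. If GFP never enters them, the antibody stays unvalidated.

I will label negative wells "no detectable enrichment" only if antibody signal follows GFP into the condensates. Otherwise they go into the table as "recruitment undetermined".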